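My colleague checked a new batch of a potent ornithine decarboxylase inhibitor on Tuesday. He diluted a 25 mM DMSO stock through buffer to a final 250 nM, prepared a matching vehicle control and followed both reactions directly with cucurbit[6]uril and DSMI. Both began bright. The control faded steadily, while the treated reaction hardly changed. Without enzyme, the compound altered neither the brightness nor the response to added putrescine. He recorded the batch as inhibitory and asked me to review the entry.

His conclusion stands. DMSO can spoil this readout by competing with DSMI for cucurbit[6]uril, halving fluorescence at around 0.056% and leaving little to measure at 0.5%. However, going from 25 mM to 250 nM is a 100,000-fold dilution, so his wells held only 0.001%. That is comfortably below the approximate 0.005% working limit, and his bright, responsive control agrees. Running the reaction separately and diluting it for detection would add nothing. The high, steady trace indicates inhibition, and I would sign the entry as written.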